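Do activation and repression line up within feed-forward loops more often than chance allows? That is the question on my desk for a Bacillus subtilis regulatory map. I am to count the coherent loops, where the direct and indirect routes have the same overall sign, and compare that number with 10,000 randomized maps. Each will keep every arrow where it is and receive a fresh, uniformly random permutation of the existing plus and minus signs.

The thing to settle is how the random maps come about. Motif p-values can differ greatly between runs in a transcription factor network when the background is made by edge switching, with each network derived from the one before. Rewiring also changes the total number of connected subgraphs, which lets a pattern's count and its concentration tell different stories.

My arrows never move. Each assignment of signs is drawn afresh, so it has no memory of the last and no region in which to get stuck. The number of feed-forward loops is the same in every map, as is the number of connected triples. Dividing my count by either would leave all the maps in the same order.

The ordinary permutation test is therefore right. I'll count coherent loops in the real map, count them in each shuffled map, and let b be the number of shuffles that reach or exceed the real value. I'll do one run of 10,000 and report the observed count with p = (b + 1)/10,001.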